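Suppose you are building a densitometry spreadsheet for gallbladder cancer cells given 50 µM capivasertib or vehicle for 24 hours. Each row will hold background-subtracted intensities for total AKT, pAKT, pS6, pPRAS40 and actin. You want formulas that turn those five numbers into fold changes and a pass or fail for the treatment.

A hasty sheet would mark successful treatments as underloaded and exaggerate their rise in pAKT. To see why, write each intensity, within the linear range, as L × s, where L is the amount loaded and s is the signal per unit of lysate.

Dividing by a reference band cancels L. Comparing with vehicle then gives:

Reported fold change = target's fold change in s / reference's fold change in s.

This recovers the target's change only when the reference holds still. Your treatment lowers total AKT signal. Were it to halve, the pAKT result would be doubled, and a halving of pS6 would disappear. That arithmetic applies equally to possible protein loss and to possible weaker antibody binding.

The reference must therefore be independent of AKT:

F = (band/actin) in treated cells / (band/actin) in vehicle.

Set limits on F from about three independent pilots with viability checks, expecting pAKT above 1. Program the initial pass rule as even actin with pS6 and pPRAS40 both below their limits, and display total AKT without letting a decrease fail the row.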